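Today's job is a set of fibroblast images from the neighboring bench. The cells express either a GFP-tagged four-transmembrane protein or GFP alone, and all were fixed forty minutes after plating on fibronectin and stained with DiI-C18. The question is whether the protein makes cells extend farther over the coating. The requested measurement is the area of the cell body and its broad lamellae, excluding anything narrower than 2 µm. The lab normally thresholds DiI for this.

An overexpressed membrane protein and DiI make me pause over what I am measuring. If I were counting induced tubules a couple of hundred nanometers across, the dye could miss their ends mainly in the expressing group. I would then trace the protein's tag, use a similarly tagged membrane control, and check for fixation losses against live cells.

But this measurement excludes everything narrower than 2 µm. A fine tubule contributes nothing to the area whether it stains completely, stains halfway, or breaks off in fixative. The boundary I need belongs to broad sheets of membrane, which DiI ordinarily outlines well. I have no reason to order new constructs or another lipid probe.

I will code the filenames, apply the usual threshold and width rule to both groups, and look over the masks for merged neighbors or clipped cells. GFP will identify the transfected cells. Then I will summarize area within each independent plating and compare the groups, reporting the result as spread area.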